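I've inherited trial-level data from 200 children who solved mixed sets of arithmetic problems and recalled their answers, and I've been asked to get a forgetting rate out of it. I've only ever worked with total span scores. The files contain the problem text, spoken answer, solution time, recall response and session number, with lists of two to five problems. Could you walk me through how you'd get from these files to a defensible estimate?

I'd estimate how recall falls with the time each answer was held. Make one row per problem, scoring recall against the child's own spoken answer, even if wrong. Approximate its delay by summing the solution times of all later problems in that list, plus any fixed gaps. Count each problem's steps too, since multi-step answers tend to be harder to recall. With a fixed mix per list, they also get shorter delays, which can mask forgetting. Drop lists with impossible timings, then plot recall against delay within each list length, position and step count.

Fit a mixed-effects logistic regression (glmer in R) with delay, the problem's own step count, session and each length-by-position combination, letting intercepts and delay slopes vary by child. Include each child's mean solution time so that slow children don't masquerade as forgetting.

The delay coefficient is your rate, in log-odds per second. Report its confidence interval, noting that it includes interference from later problems, and check split-half reliability before using individual rates.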